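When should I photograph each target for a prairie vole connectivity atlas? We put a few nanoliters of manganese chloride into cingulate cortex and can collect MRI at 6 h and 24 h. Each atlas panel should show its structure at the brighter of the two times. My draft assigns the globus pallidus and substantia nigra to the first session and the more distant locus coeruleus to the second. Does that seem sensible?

I would provisionally swap them. Divide path length by about 5 mm/h, and even brainstem arrival falls well before 6 h. After that, brightness depends on continuing supply. In mice, the small deposit empties within about a day, so the locus coeruleus enhances early and fades. The nearer pallidum and nigra keep gaining, possibly fed through the heavily loaded striatum.

That pattern rests on limited mouse evidence. Scan a few voles at 30 min, 6 h and 24 h, confirm that the source fades, and choose panels by enhancement relative to 30 min.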